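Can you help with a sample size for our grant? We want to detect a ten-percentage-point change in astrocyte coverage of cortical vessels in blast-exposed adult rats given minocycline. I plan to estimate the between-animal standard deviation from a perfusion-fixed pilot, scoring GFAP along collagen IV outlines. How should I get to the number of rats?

Settle the outlines before calculating power. Collagen IV staining very often weakens or vanishes along GFAP-rich vessels in perfusion-fixed adult rat cortex, even with pepsin, so your standard deviation could describe an incomplete vessel set.

Check every pilot group against a continuous endothelial stain. Given gaps, try an independent outline first, confirming that it is unbroken and spares GFAP in your animals. Don't substitute blindly: in mice, tomato lectin leaves vessels unlabeled and fluorescent gelatin cuts GFAP-positive area. Score the pilot with the confirmed mask, and base your power calculation on that standard deviation.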